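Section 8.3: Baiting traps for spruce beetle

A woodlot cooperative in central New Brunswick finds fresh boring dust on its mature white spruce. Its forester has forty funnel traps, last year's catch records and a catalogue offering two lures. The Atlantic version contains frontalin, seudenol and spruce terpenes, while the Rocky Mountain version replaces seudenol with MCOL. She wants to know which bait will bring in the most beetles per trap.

Start from what the local insects emit, because a regional label does not guarantee a match. Eastern pheromone production points to MCOL, seudenol and spruce terpenes, with frontalin omitted. This mixture can attract roughly four to ten times as many beetles as the Atlantic product, and comparing only catalogue lures would never reveal it.

Randomize the mixture, the mixture plus frontalin, and both products within ten blocks, keeping terpenes constant. Compare spruce beetles per trap. This local check matters because the gain is known from few places, and frontalin's own effect remains unsettled.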